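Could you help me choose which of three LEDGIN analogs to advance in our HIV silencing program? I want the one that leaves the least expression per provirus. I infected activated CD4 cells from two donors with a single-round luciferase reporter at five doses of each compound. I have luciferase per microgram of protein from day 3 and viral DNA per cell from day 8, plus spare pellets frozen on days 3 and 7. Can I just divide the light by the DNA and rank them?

That division could exaggerate silencing and misorder your compounds. Expressing cells appear to be outgrown while silent proviruses persist, so day 8 DNA can overstate integration in treated cultures relative to vehicle.

Run nested Alu-LTR qPCR on both sets of pellets, normalizing to a single-copy gene. Rank the analogs by day 3 luciferase divided by day 3 integrated copies, each relative to vehicle. Then divide day 7 copies by day 3 copies. A rise with dose means your late denominator mainly describes survivors. Evidence for this selection is limited, so check each donor separately.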